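A structural biologist whose protein leaves a sizing column where four subunits should would naturally assume that it has four. Yet a six-subunit assembly can emerge there too, because shape and dissociation affect elution as well as mass.

Likewise, a water analyst measuring a minor form of microcystin may see one clean peak. Isomers can share its mass, retention time and usual fragments, so they inflate the result while passing the identity checks.

Both measurements accept more than one occupant.

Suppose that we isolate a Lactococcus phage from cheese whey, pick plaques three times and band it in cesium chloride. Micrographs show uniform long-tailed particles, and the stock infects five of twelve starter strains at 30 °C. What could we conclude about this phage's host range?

Identity here rests on shared physical traits, and whatever shares them gets counted as one thing.

| Protein | Microcystin | Phage |
|---|---|---|
| Elution position | Peak | Density and shape |
| Six read as four | Hidden isomer | Possible second phage |
| Direct mass measurement | Distinguishing fragments | Genome sequence |

We could therefore credit one phage with the hosts of two. Distinct, identical-looking cyanophages can stay together through three pickings and banding, even recurring in single plaques, for unknown reasons. In dairy phages, that is a suspicion to check.

Conclude only that the stock infects five strains. Sequence its nuclease-treated particles, assemble all clean reads de novo, and inspect every viral contig. One genome explaining essentially all viral reads supports one phage. If several appear, test fresh single-plaque lysates with PCR specific to each, and resequence any carrying just one marker before retesting its hosts.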